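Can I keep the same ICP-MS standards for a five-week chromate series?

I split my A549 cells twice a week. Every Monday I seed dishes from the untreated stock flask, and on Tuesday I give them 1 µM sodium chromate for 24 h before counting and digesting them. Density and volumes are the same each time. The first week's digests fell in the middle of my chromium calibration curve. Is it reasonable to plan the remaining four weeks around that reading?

Yes, keep the same range. A first-day reading becomes a poor guide when cells are passaged in chromate for weeks, because their chromium can settle at about a third of that reading despite redosing. Your dishes come from untreated stock each week, so even the last set will have seen chromate for only 24 h. You are repeating one acute exposure five times under the same conditions, and you should expect similar readings. Centre the standards on your first digests, and run your usual blanks and untreated controls with each batch.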